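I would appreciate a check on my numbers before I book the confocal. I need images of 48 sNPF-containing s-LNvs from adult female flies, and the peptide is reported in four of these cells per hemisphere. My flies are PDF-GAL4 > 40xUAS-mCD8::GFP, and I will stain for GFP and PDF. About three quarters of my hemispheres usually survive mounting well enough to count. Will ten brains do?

Yes, ten should do. Peptide maps badly overpredict yield when the driver misses the cells, as with sNPF-GAL4, which labels about zero s-LNvs per hemisphere in females and under 0.5 in males. Your driver is PDF-GAL4, which reliably labels the four cells you want, so the anatomical count applies.

Four cells in each of two hemispheres, with three quarters usable, gives six per brain. Eight brains should supply 48, leaving two spares. Distinguish the small LNvs from the large ones by size and position as usual, and book your session.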